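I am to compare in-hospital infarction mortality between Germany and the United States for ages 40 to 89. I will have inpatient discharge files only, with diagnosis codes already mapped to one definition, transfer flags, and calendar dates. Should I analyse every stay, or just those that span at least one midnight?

The obvious worry is mismatched code lists, but the mapping takes care of that. What bothers me more is that something has screened these patients before I see them. When a screen catches an unusual part of what I want to measure, the remainder misrepresents the whole. People sampling seawater find that prefilters rated far coarser than bacteria still remove many of them, probably by trapping them among the fibres.

My screen is admission. It holds back few people, but they include patients who die in American emergency departments, roughly a tenth of that country's hospital infarction deaths. Using every stay would exaggerate any German excess.

Identical definitions can't help, because Germany normally bills a death soon after arrival as an inpatient stay, and the United States may bill it as an outpatient visit. Without emergency records to add back, I'll take the second option. I'll drop every stay with matching admission and discharge dates, dead or alive, in both countries. Then I'll standardise by age and sex and report this ratio beside the conventional one, noting that the exclusion understates absolute mortality.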